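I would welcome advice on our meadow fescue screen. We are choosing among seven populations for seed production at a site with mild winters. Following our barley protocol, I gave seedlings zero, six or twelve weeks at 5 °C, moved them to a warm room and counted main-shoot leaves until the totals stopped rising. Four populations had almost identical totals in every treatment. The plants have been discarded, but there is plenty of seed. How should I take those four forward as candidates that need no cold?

Keep all seven for now, and mark those four as undetermined. In barley, leaf number tracks the switch to flowering. In timothy, another forage grass, it often stays level even when cold is essential for heading, possibly because the main shoot stalls or growth moves into side tillers. That evidence is limited and may not carry over to fescue, so you need to validate your counts against heading.

1. Resow with fescue references of known behaviour, ideally northern and southern. Raise well-tillered vegetative plants, since very young seedlings may respond poorly.
2. Borrow the timothy conditions as a starting point: short days at 4–6 °C for 0, 2, 10, 12 and 15 weeks. Start the longest treatment first so that everything comes out on one date.
3. Move the plants to 15–20 °C with 16 h of light. Test 20 h only on an additional set. Northern timothy can lose its need for cold at that daylength, so watch for a similar effect here.
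4. For roughly 100 days, note when each plant heads, and list those that do not. This is the measurement that matters most. Count leaves on the same plants.
5. Separate vegetative tillers, generative tillers and elongating ones, which have palpable nodes but a vegetative tip. Settle doubtful cases by dissection.
6. Divide generative tillers by all tillers and multiply by 100, once for main shoots and once for side shoots. Main shoots alone may understate the cold needed.
7. At each stated daylength, classify populations as unresponsive when unchilled plants head equally fast and fully, facultative when cold improves heading, or cold-requiring when only chilled plants head. Chilling is sufficient once dates and percentages level off. Extend the series if they are still improving, and try longer days if nothing heads.

Check the references and repeat the run. Use leaf counts in future screens only if they reliably identify the same responders as heading does.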